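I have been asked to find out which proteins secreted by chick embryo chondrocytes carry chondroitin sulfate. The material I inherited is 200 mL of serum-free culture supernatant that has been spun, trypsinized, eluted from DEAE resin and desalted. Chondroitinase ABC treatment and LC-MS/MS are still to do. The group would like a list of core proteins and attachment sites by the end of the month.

Ordinarily I would digest overnight and search for hexasaccharide stubs, but that assumes the lyase finishes. DEAE also concentrates nucleic acids, which can inhibit it enough to leave mostly octasaccharides, and my search would skip those without warning. So I will first give the sample two hours with benzonase at 37 °C in magnesium-containing buffer, heat-inactivate, and remove the fragments by ultrafiltration. Chondroitinase comes afterward. I don't know how much nucleic acid these cultures shed, so I will also search serine for 993.2809 Da plus zero to four 379.1115 Da disaccharides, allowing sulfates.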